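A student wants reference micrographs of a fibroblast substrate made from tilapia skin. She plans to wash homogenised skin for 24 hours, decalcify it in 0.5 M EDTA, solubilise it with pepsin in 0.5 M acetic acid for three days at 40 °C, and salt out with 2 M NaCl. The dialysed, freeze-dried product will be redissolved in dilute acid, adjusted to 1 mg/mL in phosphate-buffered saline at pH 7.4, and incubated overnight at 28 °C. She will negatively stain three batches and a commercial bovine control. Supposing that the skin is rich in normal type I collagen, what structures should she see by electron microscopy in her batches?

Collagen assembles into banded fibrils only if its triple helices are intact. Acid and pepsin may sound harsh, but cold acetic acid leaves the helix folded, and pepsin then removes mainly the non-helical ends. Collagen extracted this way, even for several days, can still form banded fibrils, although more slowly.

That protection depends on temperature. Fish collagen generally contains less hydroxyproline than mammalian collagen and is less stable, and tilapia collagen in acid unfolds at roughly 30–35 °C. At 40 °C it will melt into gelatin, whose exposed chains are readily cut by pepsin. Three days is ample time to reduce them to fragments. Cooling, dialysis and neutralisation cannot rebuild full-length, correctly aligned helices from these pieces.

She should therefore see essentially no native banded fibrils in any of her three batches. Salting out will probably recover little material, and the grids should show mostly featureless background, amorphous aggregates and perhaps a few thin, unbanded strands. The bovine control, provided it is native collagen, should form fibrils with the usual repeat of about 67 nm. That contrast would reflect her extraction and say nothing against the skin itself.

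To obtain reference images, she should extract and purify at about 4 °C, and check for intact α1 and α2 chains by SDS-PAGE. She can keep the overnight assembly at 28 °C, which is suitable for intact tilapia collagen.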